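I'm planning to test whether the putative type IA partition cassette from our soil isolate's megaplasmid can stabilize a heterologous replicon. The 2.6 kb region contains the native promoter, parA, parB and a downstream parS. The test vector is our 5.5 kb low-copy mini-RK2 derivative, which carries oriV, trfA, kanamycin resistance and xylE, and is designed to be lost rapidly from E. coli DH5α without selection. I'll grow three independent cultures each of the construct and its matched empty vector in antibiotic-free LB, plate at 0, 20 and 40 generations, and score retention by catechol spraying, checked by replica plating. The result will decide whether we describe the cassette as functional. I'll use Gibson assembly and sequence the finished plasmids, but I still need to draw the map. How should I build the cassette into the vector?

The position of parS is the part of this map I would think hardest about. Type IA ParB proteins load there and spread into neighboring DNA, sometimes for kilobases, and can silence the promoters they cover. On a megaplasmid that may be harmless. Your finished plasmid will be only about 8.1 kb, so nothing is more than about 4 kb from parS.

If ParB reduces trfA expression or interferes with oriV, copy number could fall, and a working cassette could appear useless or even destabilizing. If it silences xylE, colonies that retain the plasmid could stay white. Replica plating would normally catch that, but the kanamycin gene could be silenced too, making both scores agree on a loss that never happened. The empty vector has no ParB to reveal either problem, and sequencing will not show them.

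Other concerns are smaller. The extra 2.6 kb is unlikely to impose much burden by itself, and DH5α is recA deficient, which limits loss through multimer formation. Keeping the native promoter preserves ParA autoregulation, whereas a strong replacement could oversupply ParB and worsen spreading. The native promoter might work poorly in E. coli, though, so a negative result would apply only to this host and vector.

What could keep ParB away from the backbone? Distance is unreliable when I cannot predict its reach. But a protein that travels along DNA should be hindered by another bound tightly in its path, and LacI on a lac operator is a convenient obstacle. ParB moves both ways from parS, so it needs one on each side. An empty operator would block nothing, and the host's own LacI may be too scarce to keep the sites occupied, so the plasmid should supply extra.

I would draw a high-affinity lac operator, the intact cassette with its native promoter and parS, and then a second operator. Keep oriV, trfA, kanamycin resistance and xylE outside that interval, and add lacIq to the backbone. Grow the cultures without IPTG or other lac inducers, which would release the repressor.

Give the empty vector the same operators and lacIq, and confirm that it is still lost rapidly. Your planned comparison then runs much less risk of making a working cassette look inactive.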